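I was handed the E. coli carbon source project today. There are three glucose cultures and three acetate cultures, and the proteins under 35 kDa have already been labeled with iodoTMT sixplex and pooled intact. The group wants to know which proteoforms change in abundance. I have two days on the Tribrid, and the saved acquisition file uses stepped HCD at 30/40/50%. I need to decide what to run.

I need complete reporter sets, and energies that sequence whole proteins release reporters poorly. That file might fully quantify only a quarter of my cysteine-containing identifications, even with believable ratios. I'll give each precursor a 25% CID scan for sequence and an 80% HCD scan for reporters. I should lose about 30% of identifications but roughly double completeness. My forecast is therefore identifications × cysteine-containing fraction × 0.6. Since that factor may vary between instruments, I'll count six-channel coverage among cysteine-containing hits after the first injection.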